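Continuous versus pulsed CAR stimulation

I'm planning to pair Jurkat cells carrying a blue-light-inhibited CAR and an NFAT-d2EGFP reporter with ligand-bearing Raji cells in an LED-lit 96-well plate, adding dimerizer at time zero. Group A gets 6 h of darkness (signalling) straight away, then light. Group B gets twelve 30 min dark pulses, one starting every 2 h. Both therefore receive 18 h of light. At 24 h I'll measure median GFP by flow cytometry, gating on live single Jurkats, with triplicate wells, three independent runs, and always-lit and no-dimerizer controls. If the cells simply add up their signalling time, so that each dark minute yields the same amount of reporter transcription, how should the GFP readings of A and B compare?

Both groups signal for 6 h and make the same total transcript, but the reading depends on how much GFP survives until 24 h. Destabilised d2EGFP has a half-life of roughly 2 h. Group A stops signalling 18 h before measurement, about nine half-lives, whereas B's last pulse ends only 1.5 h before it. Lingering mRNA will soften that contrast, but is very unlikely to erase it. Testing summation would require a time course corrected for decay, or a stable reporter.

B should therefore read much higher than A, probably severalfold or more above it after background subtraction, with A near the always-lit control, even though the cells add up signalling time perfectly.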